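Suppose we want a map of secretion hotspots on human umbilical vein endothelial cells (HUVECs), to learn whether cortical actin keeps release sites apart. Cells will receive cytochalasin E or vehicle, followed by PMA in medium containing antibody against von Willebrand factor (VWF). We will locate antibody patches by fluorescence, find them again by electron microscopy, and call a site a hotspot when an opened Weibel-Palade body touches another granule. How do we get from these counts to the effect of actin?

Start from what produces a hotspot. Each one is a contact formed in living cells, under everything present in their medium.

Let f(d,a) be the fraction of fused granules touching another, where d marks drug and a marks antibody during stimulation. The map should reflect

D = f(1,0) − f(0,0).

The planned experiment instead measures

M = f(1,1) − f(0,1).

These agree only if antibody shifts both groups equally. In PMA-stimulated HUVECs it does not. From a baseline near one in ten, cytochalasin E alone gives no rise, antibody alone gives a small one, and the pair gives about one in two. M is therefore large even though D shows no increase. Subtracting an antibody-containing vehicle control leaves the joint effect on the map.

To obtain D, set a to zero. Stimulate both groups without antibody, fix them, and then label external VWF with antibody, adding a fluorescent tag for correlation and 10 nm gold. Score serial sections, which establish contact but cannot prove fusion. Draw the hotspot map from these samples labelled after fixation.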